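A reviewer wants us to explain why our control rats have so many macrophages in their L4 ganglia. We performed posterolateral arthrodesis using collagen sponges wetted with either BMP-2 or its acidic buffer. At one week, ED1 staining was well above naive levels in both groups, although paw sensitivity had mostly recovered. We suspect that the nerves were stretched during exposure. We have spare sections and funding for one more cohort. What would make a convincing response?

Most people would stain the spare sections for ATF-3 and offer a positive result as proof of stretch injury. That would show that neurons were injured, but leave the macrophages unexplained. An operation can induce just as much ATF-3 without a sponge and yet bring in fewer macrophages. The wetted collagen can itself recruit them, even to tissue it probably does not contact.

Spend the new cohort on separating those causes.

1. Above all, include rats that undergo the same exposure and bone preparation with nothing implanted. Run them alongside buffer-sponge, BMP-2-sponge and naive rats. Contralateral ganglia cannot substitute for this group.

2. Harvest near day 1 for ATF-3, day 3 for inflammatory transcripts and day 7 for macrophages.

3. Measure ED1-positive cells per square millimeter in the spinal nerve as well as the ganglion. CD68 mRNA in homogenates may be too insensitive.

4. For each readout, subtract naive from surgery-only values to estimate the operation's share, surgery-only from buffer-sponge values for the implant's share, and buffer-sponge from BMP-2 values for the drug's addition.

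5. Set the ATF-3 and ED1 results side by side. If implantation raises ED1 while leaving ATF-3 unchanged, tell the reviewer that stretch alone does not account for the cells.

6. Avoid describing the cells as damaging until you have checked gene expression and timing. Their presence after sensitivity has recovered could reflect repair or collagen clearance.

Little evidence exists across collagen products, so let this cohort determine the size of the effect. Add saline-wetted sponges if you need to distinguish collagen from acidity. Any claim of a drug–sponge interaction would also need the drug given alone.

Should you have to reply sooner, state that both implanted groups accumulated macrophages with no detectable addition from BMP-2, and that the buffer-wetted sponge is a likely contributor whose role your original design cannot disentangle from surgery.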